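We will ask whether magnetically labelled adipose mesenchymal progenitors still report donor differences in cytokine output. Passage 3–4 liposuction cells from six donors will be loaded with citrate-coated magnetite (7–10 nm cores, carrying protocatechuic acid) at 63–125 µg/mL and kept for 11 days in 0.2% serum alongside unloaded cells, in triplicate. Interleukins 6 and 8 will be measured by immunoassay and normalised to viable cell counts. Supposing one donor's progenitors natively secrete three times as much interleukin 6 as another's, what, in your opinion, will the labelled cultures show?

The labelled cultures should still show the donor difference, with the high secretor releasing roughly three times as much interleukin 6 per viable cell as the low one. Absolute concentrations may move somewhat with loading, and the ratio need not be exactly three.

Citrate-coated magnetite at these doses is generally well tolerated by mesenchymal cells, which hold it in endosomes and lysosomes. Any modest effect of the iron or protocatechuic acid on secretion should push both donors in the same direction. Erasing a threefold gap would take a strongly donor-specific response or near-complete suppression of secretion, and neither is likely. Normalising to viable counts allows for differences in survival over the 11 days.

One might wonder whether loading impairs differentiation into fat and bone, leaving cells that are no longer fully functional progenitors. For that to alter this result, the impairment would have to bring a large and unequal change in cytokine output. These cells are being held in 0.2% serum without differentiation inducers, and they do not need to be able to form either tissue to secrete interleukins 6 and 8. Any change in secretion would also be measured directly against the same donor's unloaded cells.

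Average the triplicates and plot loaded against unloaded output for the six donors, separately for each cytokine and dose. Well-separated donors should keep their order, although closely matched ones may swap places through ordinary assay variation.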